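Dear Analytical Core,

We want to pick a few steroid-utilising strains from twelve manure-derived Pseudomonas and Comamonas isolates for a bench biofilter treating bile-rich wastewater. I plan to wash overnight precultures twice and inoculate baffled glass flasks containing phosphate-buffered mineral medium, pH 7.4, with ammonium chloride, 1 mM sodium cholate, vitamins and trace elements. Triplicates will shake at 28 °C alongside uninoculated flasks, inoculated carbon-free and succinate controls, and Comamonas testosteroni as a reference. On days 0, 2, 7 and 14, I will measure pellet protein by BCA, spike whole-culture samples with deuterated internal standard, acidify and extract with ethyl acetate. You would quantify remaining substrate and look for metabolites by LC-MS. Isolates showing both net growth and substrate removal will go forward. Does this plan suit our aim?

Cholate can disappear from an assay without feeding anything, so the question is whether another route could pass for utilisation here. It is not volatile, and at pH 7.4 it is almost entirely the soluble anion. At 1 mM it is also well below the concentration at which micelles form. Ammonium uptake could lower the pH, but the buffer should comfortably prevent precipitation at this substrate load. Any loss to glass or abiotic reactions will appear in the uninoculated flasks.

Binding to cells or accumulation inside them would mislead you if you analysed only supernatant. You are extracting whole culture, however, so that fraction stays in the sample. Acidification converts cholate to the acid that partitions into ethyl acetate, and adding the deuterated standard beforehand corrects for recovery and much of the ion suppression.

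An isolate might merely oxidise a hydroxyl group or shorten the side chain, removing the parent while leaving the steroid skeleton. Your growth requirement excludes unproductive conversions, and the metabolite search should reveal major steroid products. Very polar fragments may stay in the aqueous phase, so you could not claim complete mineralisation, but you do not need that to choose candidates.

Growth should be measurable. The substrate supplies about 290 mg of carbon per litre, giving, as a rough estimate, 50 to 150 mg of protein per litre if fully used. Measuring pellets removes most medium components that might disturb BCA. The carbon-free flasks account for growth on reserves, vitamins or carryover, while succinate and the reference strain help distinguish an unsuitable medium from an inability to use cholate. Fast strains may finish by day two and lyse later, but that early sample should capture their biomass, and ties among them would not spoil a shortlist.

The plan suits your aim, and I would go ahead as written. I am fairly confident that requiring both net growth and substrate removal leaves little risk of advancing an isolate that cannot use cholate.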